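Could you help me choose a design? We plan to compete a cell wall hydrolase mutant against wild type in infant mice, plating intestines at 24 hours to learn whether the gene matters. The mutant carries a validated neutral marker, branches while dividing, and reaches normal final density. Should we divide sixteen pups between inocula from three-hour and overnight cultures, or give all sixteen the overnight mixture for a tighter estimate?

Marker cost is the usual objection, but yours is known to be neutral. I would look harder at how the cells live before the test begins. Organisms bring their recent past into an assay, however uniform the assay is. Mice housed alone from a day before watching others learn to fear a tone later freeze less in their own training, for unknown reasons.

Your bacteria's housing is the flask. A mutant that branches while dividing may look normal by morning, and may meet bile before it divides again. Sixteen pups could then give you a precise underestimate.

Divide them. An overnight inoculum can make a shape mutant's roughly fiftyfold colonization defect look smaller than twofold, though the evidence is limited to one mutant. Give eight pups both strains in exponential phase and eight both in stationary phase, choosing harvest times from each strain's growth curve. Check shape in the actual inocula and match viable doses. Divide each pup's recovered mutant-to-wild-type ratio by its inoculum's plated ratio, and compare the logs between arms before calling the gene unimportant.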